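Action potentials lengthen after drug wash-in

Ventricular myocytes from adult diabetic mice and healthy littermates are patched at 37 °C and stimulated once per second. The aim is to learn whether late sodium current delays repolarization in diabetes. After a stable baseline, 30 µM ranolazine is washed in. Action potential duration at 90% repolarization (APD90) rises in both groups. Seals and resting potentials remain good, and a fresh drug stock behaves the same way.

Such traces arise because APD90 reflects every current a drug touches. At this concentration, ranolazine inhibits late sodium current yet lengthens the mouse action potential. Its familiar off-target, the potassium current IKr, is negligible in mice, so other targets are presumably responsible. They remain unidentified. The lengthening therefore cannot rule out a role for late current in diabetes.

The main remedy is to repeat the experiment with 10 µM eleclazine, which is more selective. Treat the littermates too, and expect their APD90 to fall, since basal late current appears to affect normal repolarization. Compare groups using each cell's percentage change, 100 × (drug APD90 − baseline APD90)/baseline APD90. Shortening in diabetic cells alone would not establish a disease-specific effect without that comparison.

Run vehicle for the same duration to exclude drift, and verify in voltage clamp that both drugs reduce late current. If they do, opposite APD90 responses point to additional ranolazine targets. These expectations rest on few cells and single concentrations, so establish effect sizes in your own preparation.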